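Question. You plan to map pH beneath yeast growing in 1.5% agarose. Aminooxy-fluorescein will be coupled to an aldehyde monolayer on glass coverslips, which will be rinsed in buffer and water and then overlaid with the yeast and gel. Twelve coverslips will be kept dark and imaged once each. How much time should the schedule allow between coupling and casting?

Model answer. Cumulative photobleaching needn't constrain the schedule, since each sample is imaged only once.

The timing depends instead on removing surplus label by rinsing. When label has soaked into a matrix, it can leave so slowly that the washes look clean while much remains unattached. Agarose labeled directly behaves this way for days to weeks, probably because its network retains dye. It needs dissolution in DMSO, acetone precipitation, an overnight acetone soak and a photobleaching recovery check.

That problem requires the surplus dye to meet the gel. Here, coupling and rinsing both happen on nonporous glass before any agarose arrives, so there is no gel interior to empty. Allow only the time for the ordinary rinses, and cast the gels the same day.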